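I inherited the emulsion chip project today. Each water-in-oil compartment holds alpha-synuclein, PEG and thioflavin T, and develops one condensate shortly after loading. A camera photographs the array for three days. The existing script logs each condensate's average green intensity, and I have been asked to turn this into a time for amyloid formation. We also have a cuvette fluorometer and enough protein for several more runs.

What would I tell the script to detect? Mere brightness would trigger on fresh condensates, which already light up the dye. Further brightening might never trigger, since a condensate can look unchanged while fibrils accumulate in the sample. Putting it on a chip does not fix that.

I need the total signal. I'll seal the same mixture in a thermostatted cuvette and read it at 440/485 nm every 15 minutes from mixing, with identical gentle stirring in every run to prevent settling. After blank subtraction, and provided the rise clearly beats drift, I'll take the time at which it reaches (fresh signal + plateau)/2, then repeat with separate preparations. I'll also book the electron microscope to look for unbranched fibrils present at the end and absent at the start.

Stirring and oil interfaces can change nucleation, so that half-time belongs to the cuvette. For the chip's conditions I'll need a bulk curve and grids from unstirred emulsion too. Our condensates might brighten, as the evidence is sparse, but I'll trust the script only if it agrees with that curve.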